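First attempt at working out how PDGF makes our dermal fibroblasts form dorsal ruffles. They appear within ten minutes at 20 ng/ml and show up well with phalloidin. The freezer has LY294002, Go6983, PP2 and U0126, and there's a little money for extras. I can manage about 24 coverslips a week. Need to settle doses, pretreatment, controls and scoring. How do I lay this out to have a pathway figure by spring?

Start with a PDGF time course (0, 5, 10, 20 and 30 minutes), then screen at the peak. I'd expect PI3K and Src inhibition to block ruffles, MEK inhibition to do little, and PKC to be less predictable. Buy wortmannin now as an unrelated PI3K inhibitor.

1. Starve subconfluent cells overnight in 0.2% serum.
2. Pretreat for 30 minutes with LY294002 (20 µM), fresh wortmannin (100 nM), Go6983 (1 µM), PP2 (10 µM) or U0126 (10 µM). Keep drugs present during stimulation, with DMSO matched at 0.2% or less.
3. Run vehicle and the five drugs, with and without PDGF, in duplicate. That's 24 coverslips, repeated over three independent weeks. Stagger additions, because ruffles are brief.
4. Fix in warm 4% formaldehyde and score the percentage of cells with rings, blinded, counting 100 to 200 per coverslip. Each week is one replicate.
5. Blot parallel wells for phospho-Akt, phospho-ERK and phospho-PDGFR, since PP2 can also inhibit the receptor. Check Go6983 against PMA-induced PKC substrate phosphorylation.
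6. Titrate the hits, then confirm Src with SU6656 (2 µM) and PP2's control analogue, PP3. For PKC, try siRNA and see whether PMA alone induces ruffles.

Draw a kinase only when independent tests agree. LY294002 and Go6983 may both affect L-type calcium channels, so two hits could share one off-target despite convincing blots. If either hit fails confirmation, try the channel blockers nifedipine and diltiazem separately (10 µM).

Allow about three months. Confirmed hits show which kinases are required, while ordering them needs the blots and ideally a Rac activation assay. If time remains, confirm your main hit by siRNA.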